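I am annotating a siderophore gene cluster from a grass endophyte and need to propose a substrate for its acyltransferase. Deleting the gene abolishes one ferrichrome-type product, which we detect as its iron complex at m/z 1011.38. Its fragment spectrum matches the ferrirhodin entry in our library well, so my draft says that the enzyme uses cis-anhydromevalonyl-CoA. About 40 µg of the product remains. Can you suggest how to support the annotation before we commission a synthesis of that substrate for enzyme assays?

Hold the synthesis order until you have fragmented the product in its iron-free form. Your substrate choice depends on side-chain geometry, and the library match cannot supply it, because the trans complex, ferrirubin, gives a similar spectrum.

Test a small aqueous aliquot with excess 8-hydroxyquinoline for 30 minutes at 60 °C. After five chloroform extractions, clean up the aqueous phase on C18. Select [M+H]⁺ at m/z 958.47 in an ion trap and acquire spectra at several normalized collision energies around 35%.

Order the cis substrate if stepwise acyl losses of 112.052 Da dominate (846.42, 734.37 and 622.32). Choose trans if you instead find abundant 828.399, supported by 716.35, 759.39 and 629.31. The 828.399 ion keeps all three acyl groups but lacks an internal hydroxyornithine. Confirm at about 100,000 resolving power that the loss is 130.074 Da, since cis can lose 130.063 Da as acyl plus water.

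This rule has been checked on few compounds, so resolve intermediate results with standards. Write that product geometry was assigned by MS/MS, and keep the enzyme's specificity provisional until you assay it.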